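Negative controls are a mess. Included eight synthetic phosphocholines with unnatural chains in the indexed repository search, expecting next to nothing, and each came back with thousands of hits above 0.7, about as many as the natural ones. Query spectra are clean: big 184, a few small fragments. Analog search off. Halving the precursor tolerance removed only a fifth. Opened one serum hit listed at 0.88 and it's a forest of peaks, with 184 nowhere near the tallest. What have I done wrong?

Probably nothing beyond trusting the listed score, and your controls have caught that. With a query dominated by 184, a spectrum containing several much taller unmatched peaks should not give a full cosine of 0.88.

1. Indexed searches compare simplified spectra, which probably hides much of that forest, so use them only to collect candidates. Confirm you opened the exact scan, then rescore it in matchms with and without unmatched peaks. I'd expect the full cosine to collapse. Before counting, retrieve every hit by USI or scan number, rescore on unfiltered peak lists and keep those still above 0.7.

2. Your queries also carry little chain information. Protonated phosphatidylcholines and sphingomyelins both give 184, so clean but wrong spectra will survive rescoring. Require two or three fragments beyond the headgroup ions, and check the score with 184 removed.

3. Your unnatural chains may add up to a natural lipid's formula. Check in LIPID MAPS, because no precursor tolerance separates isomers.

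Keep the eight controls and choose filters that reject nearly all their hits while retaining known positives. Apply the same filters to the natural compounds, whose counts are equally suspect, and record the fraction surviving for each query, since losses may be uneven. If nothing separates them, report only class and sum composition, or search negative-mode formate or acetate adduct spectra, where fatty acyl fragments identify the chains.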